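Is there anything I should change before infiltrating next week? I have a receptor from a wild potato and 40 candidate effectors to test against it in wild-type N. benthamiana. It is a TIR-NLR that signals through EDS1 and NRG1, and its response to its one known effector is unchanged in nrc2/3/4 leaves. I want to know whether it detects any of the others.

Go ahead in wild type. Foreign sensors that signal through NRCs can activate N. benthamiana's versions without an effector, and those call for knockout plants supplied with a quiet donor helper. Your receptor works independently of NRCs, so exchanging them would achieve nothing.

Co-infiltrate the receptor with each candidate, starting at OD600 0.2, and score after three days. Include the receptor alone, each effector alone, and the known effector with the receptor as a positive control. Read reproducible death that requires both partners as recognition.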